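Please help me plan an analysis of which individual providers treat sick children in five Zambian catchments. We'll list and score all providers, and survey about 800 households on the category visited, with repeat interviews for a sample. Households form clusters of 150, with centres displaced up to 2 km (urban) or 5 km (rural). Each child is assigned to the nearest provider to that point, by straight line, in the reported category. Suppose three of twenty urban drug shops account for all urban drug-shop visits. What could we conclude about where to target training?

The count of visits per shop responds to two things: the category that a household reports and the position of its cluster's displaced centre. Nothing in the survey records which shop was entered. Every child in a cluster shares one point, so all of that cluster's drug-shop visits are assigned to the same shop.

About 800 households in clusters of 150 give only five or six points across the whole study. If roughly three are urban, at most three urban shops can receive their visits. Even if families used all twenty shops equally, the analysis would show about three taking everything and seventeen taking nothing. The limit is built into the method and is large enough to explain the entire finding. Repeat interviews would confirm the reported category without revealing this problem.

Displacement then affects which shops are selected. With twenty shops in an urban area, spacing is plausibly a few hundred metres, so a shift of up to 2 km could easily change the nearest one. The selected shops need not be the closest for most households, and their quality scores could distort any coverage estimate. Removing the displacement would not cure the concentration, because there would still be only one point per cluster. True home locations would spread the assignments, but would still assume that families never bypass a nearby shop for price, stock or trust.

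The result therefore gives no grounds for targeting training at those three shops, or for concluding that use is concentrated at all. The survey can support targeting by provider category, and the provider scores can identify weak performers. To target individual shops by caseload, caregivers should be asked to name or identify the provider visited, with answers matched to the provider list. Shop records or client counts would be a useful alternative. Training can then go to providers combining many sick-child visits with low scores.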